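Ten to fifteen minutes with a mortar can decide whether fungal cell walls give an enhanced magnetic resonance signal. The enhancing chemical works when ground in, yet may do nothing when merely stirred in, probably because the wall is too tightly packed.

Bacterial curli fibers in gut tissue can similarly withstand the one acid treatment that releases their subunits from cultures, perhaps because debris surrounds them. Both cases suggest that a sheltered target gives a falsely small response.

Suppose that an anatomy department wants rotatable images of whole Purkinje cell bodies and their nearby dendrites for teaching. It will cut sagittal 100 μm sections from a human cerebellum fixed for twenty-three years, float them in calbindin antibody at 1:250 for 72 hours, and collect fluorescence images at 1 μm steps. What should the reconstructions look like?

The label has a dense mass to traverse, and will reveal nothing where it fails to arrive. Fixed cerebellum stands in for the wall or debris, possibly retarding and depleting the antibody. The likely picture is two labeled faces around a dim core, with dendrites that seem to break off.

Mortars and acid have no place here. Long-fixed brain often responds to renewed antibody alone, without retrieval or clearing. Pretreat with ultraviolet light for 18–24 hours so that autofluorescence obscures fewer fine branches. Keep the dilution, but give three successive 72-hour baths of fresh primary at 4 °C, followed by two two-hour baths of fresh secondary. Accept a stack once its side view shows even labeling throughout.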